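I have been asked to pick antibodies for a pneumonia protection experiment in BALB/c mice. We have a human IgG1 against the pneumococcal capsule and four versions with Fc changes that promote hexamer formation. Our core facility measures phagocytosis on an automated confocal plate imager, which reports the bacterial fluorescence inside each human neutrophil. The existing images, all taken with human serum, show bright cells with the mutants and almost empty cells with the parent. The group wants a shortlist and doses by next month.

What will these antibodies have to work with in the animal? They will have mouse complement, and none of our images includes it. A parent that looks nearly dead in human serum can drive uptake in mouse serum and protect mice, so I could badly oversell the mutants. A better imager cannot fix that.

My main screen therefore needs 2.5% BALB/c serum. Mouse complement is reputed to be weak, but that amount can support human neutrophils, and I will raise it only if a positive control barely clears background. Alongside it I will run 2.5% pooled human serum depleted of IgG and IgM.

After confirming equal binding, I will dilute all five antibodies twofold from 8 µg/mL. I will opsonize our fluorescent challenge strain for 20 minutes at 37°C, add one neutrophil per ten bacteria, shake for 30 minutes, and fix. Each serum needs its own no-antibody wells, an irrelevant IgG1, and every candidate in serum heated at 56°C for 30 minutes, which should abolish complement-dependent uptake. Confocal stacks will confirm that the bacteria are inside.

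Within each serum, I will plot mean fluorescence per neutrophil and divide the parent concentration by the mutant concentration giving equal uptake. If the parent never gets there, I will report a lower bound. I must keep raw values, since scaling to the parent would hide its change between sera.

The mouse curves will set my shortlist, with preference for antibodies also active in human serum. Finalists get a check in 5% normal human serum. If the advantage shrinks in mouse serum, I will plan for a smaller effect, though the mutants may well still win.

The evidence comes from one antibody family, and these curves cannot establish a protective dose. I will test the parent at the mutant's dose and at triple that, following bacteremia and survival separately in each sex.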